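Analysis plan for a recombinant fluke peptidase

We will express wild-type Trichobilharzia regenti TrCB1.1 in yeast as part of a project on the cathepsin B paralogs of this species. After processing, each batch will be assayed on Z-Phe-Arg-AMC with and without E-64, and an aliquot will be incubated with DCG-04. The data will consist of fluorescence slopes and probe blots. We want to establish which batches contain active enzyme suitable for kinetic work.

Batches will be judged by the standard inhibition and labeling tests. Those tests can wrongly reject an inactive paralog whose catalytic cysteine has been engineered back in, as happens with restored TrCB1.6, which cleaves substrate while partly resisting E-64 and showing no probe labeling. Our protein is wild-type TrCB1.1. It is naturally active, and both tests are valid for it.

We will fit the initial linear portion of each fluorescence trace and subtract the slope of the processing blank. Fractional inhibition will be calculated as one minus the ratio of the E-64 rate to the vehicle rate, with both samples preincubated for the same time. Blots will be scored for a DCG-04 band at the size of the mature enzyme.

A batch with substantial activity remaining in excess E-64, or with no labeled band, will be set aside while we check the reagents and its purity. A batch showing clear cleavage, near-complete inhibition and the expected band will be released for kinetic work.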